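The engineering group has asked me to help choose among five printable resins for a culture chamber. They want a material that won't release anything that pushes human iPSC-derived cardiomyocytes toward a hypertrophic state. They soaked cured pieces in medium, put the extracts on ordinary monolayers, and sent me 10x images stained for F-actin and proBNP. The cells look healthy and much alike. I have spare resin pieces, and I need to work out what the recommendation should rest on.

The useful answer here is a negative one, so I need an assay that would notice a modest effect. These pictures may not. Human iPSC-derived myocytes can carry two to five times their usual NPPA or NPPB message while their shape and proBNP staining look ordinary. Even with endothelin-1, they may stay the same size and show somewhat less fiber area, though the fibers stain more brightly. I won't clear any resin until I have its qPCR result.

First I'll make fresh serum-free extracts of all five, together with a blank of medium incubated without resin. I'll confirm that the extracts are nontoxic and that my wells give enough RNA. Cells that have reached at least day 30 will then get a 24-hour exposure.

Each run needs 100 nM endothelin-1 and 10 nM bryostatin-1, with matched solvent wells. Bryostatin-1 matters most to me, because detecting a huge response wouldn't tell me that I can detect a small one.

I'll read both NPPA and NPPB in case an extract affects only one. Subtracting the mean of the ACTB and 18S Cq values gives me ΔCq, and relative expression is 2^−(ΔCq extract − ΔCq blank). I'll aim for five differentiations and treat each as a single data point after averaging its wells.

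The spread of the blanks will set my limit, with 1.5-fold penciled in as an untested starting value. A resin passes only if both controls work and neither gene's confidence interval reaches that limit. An interval that straddles it means another run. A clear rise means hypertrophy-related signaling, which I must not write up as proven growth.

I don't know how well imaging performs with our line or with resin extracts. To find out, I can stain parallel wells for perinuclear proBNP at 24 hours, adding brefeldin A at hour 21, and for the cytoskeleton at 48 hours. Unless bryostatin-1 stands out dependably there, future resin lots will need RNA measurements too.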